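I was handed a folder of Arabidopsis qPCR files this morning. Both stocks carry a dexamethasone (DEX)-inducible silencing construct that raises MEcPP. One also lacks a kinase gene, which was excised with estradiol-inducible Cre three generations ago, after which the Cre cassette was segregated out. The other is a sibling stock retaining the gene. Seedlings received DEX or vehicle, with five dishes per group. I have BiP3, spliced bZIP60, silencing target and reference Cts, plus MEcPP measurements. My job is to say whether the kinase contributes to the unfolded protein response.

The mention of estradiol makes me stop and check the timing. When it is applied to seedlings accumulating MEcPP, it can lower both of these markers by itself, even in plants without an XVE construct. Silencing and MEcPP can look entirely normal. The evidence is narrow and the mechanism unknown, but if I were inducing anything with estradiol during this assay, I would measure its effect in the DEX-treated parent straight away, giving up unstressed groups to make room.

Here, though, the estradiol went onto ancestors three generations back. The deletion is inherited, and none of the harvested seedlings was exposed. I can treat this as an ordinary comparison of two genotypes with and without stress, and the four groups I have are the right ones.

First I will verify the genotyping records, inspect the melt curves and make sure the reference holds steady. Next I will compare target knockdown and MEcPP between the stocks. If the deletion stock makes less metabolite, lower markers would not show that the kinase acts in the response to it.

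Then I will collapse technical replicates to one value per dish and compute y = Ct(reference) − Ct(marker). Each stock's log2 response is its mean y under DEX minus its mean y under vehicle. The number I want is the deletion stock's response minus the sibling stock's response.

I will estimate that as the genotype × DEX interaction in a two-way ANOVA, separately for each marker, look over the residuals and report the 95% confidence interval. I will also show the vehicle groups, in case the deletion shifts resting expression.

An interval wholly below zero, with comparable MEcPP and baselines, would support a contribution from the kinase. A wide interval spanning zero would leave the question open. I can start on the existing files today.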